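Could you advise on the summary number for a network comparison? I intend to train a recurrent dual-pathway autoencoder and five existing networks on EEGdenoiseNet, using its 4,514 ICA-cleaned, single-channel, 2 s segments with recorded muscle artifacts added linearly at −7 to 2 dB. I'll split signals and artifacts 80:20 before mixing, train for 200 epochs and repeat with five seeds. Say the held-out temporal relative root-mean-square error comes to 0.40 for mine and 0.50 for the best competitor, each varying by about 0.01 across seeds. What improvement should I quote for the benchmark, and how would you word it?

EEGdenoiseNet adds recorded artifacts to a known clean segment, so each output can be scored against its target. Temporal relative root-mean-square error (RRMSE) is the RMS of the residual divided by the RMS of that target. Splitting before mixing keeps your test segments and artifacts out of training.

Could the ICA-cleaned, single-channel preparation flatter the result? It may make denoising easier than in real multichannel recordings, but all six networks face the same task, and your claim concerns this benchmark. It therefore leaves your comparison intact.

Quote a 20% reduction in error, since (0.50 − 0.40)/0.50 = 0.20. The absolute gap of 0.10 is about ten times the variation between seeds. I would write:

“On EEGdenoiseNet with muscle artifacts at signal-to-noise ratios of −7 to 2 dB, our model achieved a held-out temporal RRMSE of 0.40 ± 0.01, compared with 0.50 ± 0.01 for the best of five existing networks (mean ± SD over five seeds), a 20% relative reduction.”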